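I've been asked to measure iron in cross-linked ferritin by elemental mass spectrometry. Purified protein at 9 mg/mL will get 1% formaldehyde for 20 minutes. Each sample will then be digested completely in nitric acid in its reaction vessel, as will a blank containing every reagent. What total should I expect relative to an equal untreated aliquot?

Iron contamination is the obvious worry, but the blank lets me subtract whatever the reagents contribute.

What catches my eye is a preservative acting on freely moving particles, which can become bonded together and look bigger than they were. This dose can aggregate purified proteins within 10 minutes. For a shape measurement I'd want 1 mM BS³ cross-linker, or 0.1% formaldehyde for no more than 20 minutes.

To mislead me, though, clumping must change either the quantity measured or the portion sampled. It can't create or destroy iron, and with everything digested in the same vessel, even a precipitate gets counted. The ferritin may well aggregate, but I expect equal totals after blank subtraction. I'll use 1% as requested.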